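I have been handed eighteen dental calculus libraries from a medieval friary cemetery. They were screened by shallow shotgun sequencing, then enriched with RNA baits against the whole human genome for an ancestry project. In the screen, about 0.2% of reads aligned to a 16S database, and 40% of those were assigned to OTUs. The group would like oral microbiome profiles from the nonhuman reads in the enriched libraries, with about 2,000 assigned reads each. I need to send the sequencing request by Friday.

The obvious move is to scale up the screen: 2.5 million reads would give 5,000 16S reads and 2,000 assignments. But that would probably leave me with only 1,000. Whole human genome capture can roughly halve the fraction of apparent 16S reads that get an OTU, even when the 16S proportion holds and human content stays below 1%. Longer human fragments would be no reassurance either. The cause is unknown.

First, I will estimate assigned reads as N × p × r. Here N is the captured library's 16S count, p is its shotgun assignment rate, and r is the captured rate divided by the shotgun rate. With p = 0.4 and a starting r of 0.5, I need 10,000 16S reads, so I will budget five million reads per library. If anyone adds dentin, I should use 0.15–0.3 and warn them that it may yield too little to profile.

Second, those factors rest on limited evidence from one single-round RNA-bait protocol, so I need my own r. I will sequence several captured libraries as a pilot and process them exactly like their shotgun counterparts, recording the 16S proportion and assignment rate in separate columns.

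Third, I will check duplication before releasing the full order. It can rise by tens of times after capture, and rereading the same molecules buys me nothing. If assignment has fallen, I will also search the rejected reads for host matches, low complexity and chimeras.

Finally, I will choose the rarefaction depth from assigned counts and compare each pair at equal depth. I expect similar phylum proportions despite the smaller yield. Finer ranks, diversity and functional profiles each need their own validation before I pool captured and shotgun data.

Friday's request will therefore ask for double the shotgun-based depth, subject to the pilot.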